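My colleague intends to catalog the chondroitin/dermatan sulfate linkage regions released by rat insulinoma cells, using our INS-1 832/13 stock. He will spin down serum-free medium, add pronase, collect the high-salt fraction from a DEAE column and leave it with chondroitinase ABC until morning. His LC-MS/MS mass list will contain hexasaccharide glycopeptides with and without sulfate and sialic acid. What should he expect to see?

He should remove nucleic acids before the chondroitinase goes in. They can be present even in spun, serum-free medium, and they co-purify on DEAE. In this material they can inhibit the lyase enough to leave mainly octasaccharides by morning. As written, his plan risks a crowded chromatogram and a catalog that lacks the most abundant forms.

For every 20 µg of glycosaminoglycan, he should use 20 mU benzonase in 50 mM Tris-HCl, pH 8.0, 1 mM CaCl2 and 2 mM MgCl2, at 37 °C for 2 hours. After heat inactivation and a 2-minute spin at 500 × g, the supernatant needs three water washes on a 10 kDa filter, each for 5 minutes at 5000 × g. This restores digestion and reduces oligonucleotide background. A smaller cutoff is worth trying if short chains matter.

His list also needs to grow, since longer remnants can persist and unlisted masses cannot be found. He should add the cleanup, extend his sulfated and sialylated series through fourteen sugars, and inspect every match within 15 ppm by hand.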